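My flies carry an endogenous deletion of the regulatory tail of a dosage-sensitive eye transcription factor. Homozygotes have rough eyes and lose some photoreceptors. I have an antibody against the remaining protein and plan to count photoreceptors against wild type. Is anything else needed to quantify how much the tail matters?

Cross to a null stock now. Tail deletions can double or triple a factor's abundance, so surplus protein may be cushioning even those rough eyes. Stain stage-matched eye discs and calculate R = (mutant − null)/(wild type − null), using null clones for background if necessary. Count photoreceptors in homozygous and deletion-over-null flies, and base your estimate on whichever has R nearer one. Include null heterozygotes to control for reduced dosage. The evidence comes from one mouse factor, so let your own staining decide.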